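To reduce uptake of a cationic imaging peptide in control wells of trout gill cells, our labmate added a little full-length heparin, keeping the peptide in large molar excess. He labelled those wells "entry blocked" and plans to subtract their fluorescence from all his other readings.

Those wells may not be blocked. When peptide outnumbers the sites on long chains, heparin can multiply uptake, probably through endocytosis of aggregates. That is known from 37 °C work, and low doses can also inhibit, with results varying between labs, so he must titrate in his own cells. He should estimate sites per chain as chain charge magnitude over peptide charge, then span peptide excess through at least threefold site excess. An aggregate-driven boost should turn into inhibition with excess heparin or at 4 °C, and disappear with short, nonaggregating fragments.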